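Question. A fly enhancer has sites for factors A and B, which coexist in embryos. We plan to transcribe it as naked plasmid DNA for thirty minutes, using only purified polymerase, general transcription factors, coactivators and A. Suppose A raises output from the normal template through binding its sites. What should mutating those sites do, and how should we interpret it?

Model answer. This infers a part's role from its removal, which can mislead when something left behind suppresses the remaining activity. In embryos, losing A's sites might free B to repress, making A look activating when it only blocks B. Mutating both sets would then restore expression.

That explanation requires a repressor to be present. This reaction contains B's sites but no B protein, and no extract or chromatin to supply another repressor.

Expect transcription to fall to about the level seen without A. Compare the normal and mutant templates in the usual way, with no double mutant, and conclude that A activates through its sites in this purified system.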